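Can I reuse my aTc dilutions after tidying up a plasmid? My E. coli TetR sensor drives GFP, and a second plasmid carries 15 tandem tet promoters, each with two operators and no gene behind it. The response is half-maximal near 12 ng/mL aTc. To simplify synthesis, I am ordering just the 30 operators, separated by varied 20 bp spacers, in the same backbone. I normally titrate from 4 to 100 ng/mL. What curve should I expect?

Best answer: Expect a lower midpoint, more leak and less fold induction. At equal counts, bare, spaced operators sequester TetR better than operators inside promoters. Promoters can initiate transcription even without a gene, which may hinder repressor binding, although that explanation is unproven. Your replacement should therefore leave less TetR to repress GFP.

Add a zero and several dilutions well below 4 ng/mL, and run both plasmids beside the empty backbone. The evidence is narrow and gives no conversion factor, so measure the shift. To recover your old curve, try fewer operators.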